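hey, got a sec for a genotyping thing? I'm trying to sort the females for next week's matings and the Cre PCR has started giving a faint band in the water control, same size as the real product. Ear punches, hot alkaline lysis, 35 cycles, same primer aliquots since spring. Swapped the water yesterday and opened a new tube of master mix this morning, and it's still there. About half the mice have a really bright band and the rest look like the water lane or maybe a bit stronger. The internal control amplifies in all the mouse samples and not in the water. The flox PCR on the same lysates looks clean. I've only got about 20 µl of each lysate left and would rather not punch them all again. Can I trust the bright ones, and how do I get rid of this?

Yes, the bright ones are almost certainly Cre positive, since trace contamination shouldn't give a strong band in just half the mice. The faint ones are probably negative, but confirm both groups in a clean run before mating, especially if they're your controls.

My bet is old Cre product in the primer aliquots, since you've already replaced the water and master mix. Next would be the pipettes or bench, then the lysis or neutralization buffer. The missing internal control band in the water argues against stray mouse DNA, and the clean flox PCR wouldn't detect Cre amplicon.

1. Make fresh dilutions of every primer in that reaction, including the internal control pair. Order new stocks today as insurance.
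2. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, then water. Set up away from the gel area, with filter tips and pipettes that never touch PCR product, using fresh water and mix.
3. Before using any lysate, run duplicate water blanks with old and new primers, plus a blank of your lysis and neutralization buffers with the new primers. A band only with the old primers confirms the source. Bands everywhere implicate the stocks or setup, while a band only in the buffer blank means your lysates probably carry it too.
4. Once the blanks are clean, rerun 1 to 2 µl of each lysate at 30 cycles, with a known positive and a wild-type sample. You have enough for ten or more attempts. Real positives should stay strong, and negatives should show only the internal control.

If the band persists, or the lysates are contaminated, switch to primers for a different part of the transgene, outside the old amplicon. They can't amplify the carryover, so you can keep using these lysates and repunch only mice that remain ambiguous. Freezing the new primers in single-use aliquots will make a recurrence much less likely.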